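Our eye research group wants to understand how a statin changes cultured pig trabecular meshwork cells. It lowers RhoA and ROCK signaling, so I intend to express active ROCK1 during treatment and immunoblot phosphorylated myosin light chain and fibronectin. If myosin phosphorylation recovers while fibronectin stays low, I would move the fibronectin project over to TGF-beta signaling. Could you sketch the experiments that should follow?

Keep ROCK on the list for fibronectin. The statin suppresses both ROCK1 and ROCK2, and recovered myosin phosphorylation shows only that your ROCK1 construct works for that output. In cultured pancreatic cancer stem-like cells, JNK isoforms divide the work, so active JNK1 misses an output that mainly needs JNK2. For ROCK in pig eye cells, such a split is a possibility to test.

1. Transfect separate cultures with ROCK1, ROCK2 and nontargeting siRNAs.
2. Blot fibronectin, phosphorylated myosin light chain and both kinases from every culture. Add a double knockdown if neither single one moves fibronectin.
3. Knock down their shared regulator, RhoA, with two siRNAs, with and without statin, to see whether its loss mimics treatment and leaves less for the drug to do.
4. Give two chemically distinct ROCK inhibitors separately without statin, since either could have off-target effects.

Hold the TGF-beta work until these blots are in. If fibronectin falls with ROCK2 depletion, make active ROCK2 during statin treatment your next experiment.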